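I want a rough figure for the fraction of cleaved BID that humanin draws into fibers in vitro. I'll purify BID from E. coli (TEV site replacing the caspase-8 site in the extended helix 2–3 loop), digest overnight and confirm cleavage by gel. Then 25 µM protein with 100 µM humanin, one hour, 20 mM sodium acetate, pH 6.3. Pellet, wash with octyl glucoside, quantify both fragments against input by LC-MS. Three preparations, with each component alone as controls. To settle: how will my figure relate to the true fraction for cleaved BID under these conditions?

The figure should be a fair rough estimate of the true fraction, a little low if some pellet or loosely bound protein is lost in the wash.

Could the TEV site make this construct behave differently from caspase-cleaved BID? It would have to alter the fold or a surface that humanin needs. The substitution lies in a long, flexible loop that tolerates cutting, and it leaves the helical core and BH3 sequence intact. After digestion, the fragments differ from the natural ones by only a few residues at floppy ends. That is unlikely to shift a rough figure, particularly with humanin in fourfold excess.

The gel confirms that the input is cleaved, BID alone shows how much sediments without humanin, and humanin alone gives the peptide's background. Comparing each fragment with itself in the input cancels differences in ionization between them.

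Calculate pellet over input for each fragment, correct for volumes, and subtract the BID-only value. Report both as the fraction in washed fibers, with the mean and spread of the three preparations.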